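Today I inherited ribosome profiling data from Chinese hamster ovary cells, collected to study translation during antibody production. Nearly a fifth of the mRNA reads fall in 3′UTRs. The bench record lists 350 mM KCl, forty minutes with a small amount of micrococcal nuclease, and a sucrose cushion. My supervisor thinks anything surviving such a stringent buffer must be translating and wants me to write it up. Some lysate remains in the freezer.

What catches my eye is the light digest performed in 350 mM KCl. That combination favors 3′UTR footprints, which endure salt but disappear with further cutting, so their survival tells me nothing certain about translation. I will divide the spare lysate between 100 and 350 mM, digest each lightly and heavily, and calculate the 3′UTR fraction of mRNA reads. I expect both lower salt and more nuclease to reduce it. Other groups have had mixed results, so I need to see that in our hamster cells before writing anything.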